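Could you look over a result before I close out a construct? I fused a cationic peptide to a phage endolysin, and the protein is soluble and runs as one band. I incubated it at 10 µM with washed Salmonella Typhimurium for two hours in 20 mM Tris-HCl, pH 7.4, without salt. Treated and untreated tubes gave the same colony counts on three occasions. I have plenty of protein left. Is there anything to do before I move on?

Retest it in both Tris and HEPES, each at pH 7.4 and 8.0, and follow it for 12 hours. A fusion that does nothing in your buffer can kill by several logs in HEPES at the same pH, or in slightly more alkaline Tris. Omitting salt does not rule this out, and your repeats all sampled one condition.

Split washed cells among the four buffers, each 20 mM, at about a million CFU/mL. Check pH at 37°C. Pair each treated tube with a control given an equal volume of enzyme storage buffer, keeping salt carryover low. Neutralize and plate at 0, 1, 3, 6 and 12 hours. Calculate log10(control CFU/treated CFU) within each pair, ignoring conditions where controls die.

If killing appears, titrate from 2.5 to 40 µM and require at least one log in three independent cultures. Call that conditional activity, and test your application separately. Evidence for the buffer effect is limited, so neither buffer is a safe default. If everything stays negative, close the construct and list the conditions tested.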